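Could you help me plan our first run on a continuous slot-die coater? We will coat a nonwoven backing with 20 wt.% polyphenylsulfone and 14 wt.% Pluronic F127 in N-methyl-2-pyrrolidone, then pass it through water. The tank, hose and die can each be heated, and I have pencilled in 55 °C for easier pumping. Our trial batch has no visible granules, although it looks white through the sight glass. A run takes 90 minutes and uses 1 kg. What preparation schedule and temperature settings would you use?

Leave the tank, hose and die at 20–25 °C, and put the dope through a freezer before loading it. The whiteness is most likely phase separation. Your formulation separates on heating and has two phases all the way from 20 °C to roughly 200 °C, so no heater setting will cure it. A cold cycle homogenizes it, and it then stays clear temporarily at room temperature because demixing is slow.

1. Combine 200 g polyphenylsulfone, 140 g F127 and 660 g solvent, and mix hard for about 5 hours at 120 °C.
2. Remove bubbles by holding the closed vessel at 60 °C for about 12 hours. Let it cool to ambient, when it will still be cloudy, and gently blend any layers together.
3. Seal it and bring the whole batch to about −16 °C. Gelation is no reason to reject it. Try an overnight hold, allowing extra time for a kilogram to cool through.
4. Stand it in the room, still sealed against condensation, until it reaches 20–25 °C. Budget at least a few hours, and do not use the tank heater to hurry it.
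5. Load it only when it is transparent, free-flowing and without layers or gel pieces. If it is hazy, extend the cold hold before changing the recipe.
6. Coat straight away onto room-temperature backing. If pump pressure is too high, reduce the feed rate and line speed together, since thinning the dope with heat risks separating it again.

Neither the necessary cold time nor the shelf life is established, and your polymer grades may behave differently. Rehearse with small vials chilled for different periods, then follow their turbidity at the temperature of the coating room. They need to stay clear through setup and your 90-minute run. If they cloud sooner, plan shorter runs with separately chilled portions.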